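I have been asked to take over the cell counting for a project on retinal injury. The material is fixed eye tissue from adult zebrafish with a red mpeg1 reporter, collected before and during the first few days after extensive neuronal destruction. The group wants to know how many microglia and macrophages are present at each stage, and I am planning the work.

Let L-plastin staining decide what I count, with no requirement for reporter fluorescence. That is the essential choice, because freshly damaged retina contains many macrophage-like cells that the transgene fails to show. Testing the line on intact tissue would falsely reassure me, since virtually all leukocytes glow there. I then need to establish what I have counted. At every stage I will look for neutrophils with Mpx and for macrophage features with H&E. Should neutrophils prove common, I will deduct them or label the graph as leukocytes.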